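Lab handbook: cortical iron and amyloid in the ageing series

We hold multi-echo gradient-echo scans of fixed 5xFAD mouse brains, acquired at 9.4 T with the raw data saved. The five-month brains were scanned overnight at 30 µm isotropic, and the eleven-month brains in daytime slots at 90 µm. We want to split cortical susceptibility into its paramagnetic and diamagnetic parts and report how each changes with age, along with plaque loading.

Voxel size changes with age in this series. In fixed amyloid-bearing mouse cortex, running DECOMPOSE-QSM at 90 µm instead of 30 µm raises mean paramagnetic susceptibility (PCS) and lowers diamagnetic magnitude (|DCS|). The two do not shrink together through cancellation, so the older brains could look richer in iron from acquisition alone.

1. Denoise the complex data and keep echoes at about 3–15 ms, because noisy late echoes degrade the fit.
2. Crop the 30 µm k-space to 45, 60 and 90 µm at a fixed field of view. This varies resolution in identical tissue.
3. Repeat unwrapping, background removal, per-echo inversion and decomposition at each size, with kernels fixed in millimetres. Averaging finished maps would miss the reconstruction bias.
4. Draw matched cortical regions, excluding vessels and artifacts, which distort means.
5. Plot net susceptibility, PCS, |DCS| and |DCS|/(|DCS|+PCS) against voxel size. These curves give our own bias. The evidence is too limited for a universal correction factor.
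6. Compare ages only at 90 µm, the resolution both groups can share. This step matters most.
7. Detect plaques on DCS, which identifies them better than net susceptibility does. Divide plaque volume by region volume for loading. At 90 µm, expect to lose over half the loading and nearly all the counts.
8. Keep plaque means separate from regional means, because coarse scans select larger plaques.
9. Check that PCS plus signed DCS approximates the echo-averaged susceptibility map. This catches gross errors but cannot validate the split.
10. Compare detections with manual labels and with amyloid and ferritin stains. Neither component is chemically specific, and even 30 µm scans miss small plaques and can merge neighbours.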